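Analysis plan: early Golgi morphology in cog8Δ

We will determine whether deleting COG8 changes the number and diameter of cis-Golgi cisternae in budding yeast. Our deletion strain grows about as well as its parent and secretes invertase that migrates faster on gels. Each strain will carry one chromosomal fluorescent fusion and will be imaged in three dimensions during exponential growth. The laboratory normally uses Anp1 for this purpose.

The fast-migrating invertase points to underglycosylation, consistent with poor recycling of Golgi enzymes. Despite good growth, this strain may therefore reject an Anp1 tag or lose Anp1 from surviving cisternae, lowering our counts falsely. We will choose a protein outside mannosylation, giving priority to any already tagged in cog8Δ. Otherwise we will try Yol107w, whose suitability here is unconfirmed. Counts will be interpreted only after the fusion has been recovered in both strains, colocalized with Anp1 in wild type and checked for loss of total and punctate fluorescence in the mutant.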